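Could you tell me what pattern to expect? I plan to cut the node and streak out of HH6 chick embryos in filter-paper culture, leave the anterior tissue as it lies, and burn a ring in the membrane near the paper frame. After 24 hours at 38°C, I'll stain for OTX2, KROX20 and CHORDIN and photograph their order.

Your cut leaves two growing flaps with empty space between and around them. Tissue with that freedom can change places, so its final position is a poor guide to where it began.

In your cultures, the neural plate halves will tend to fold independently, meet in front and bulge backwards into the slot. Expect OTX2 often to lie behind KROX20, broken into two to four patches. It will look as though polarity needs the node, although the reversal is mechanical.

To preserve orientation, remove the yolk and saline and nudge the sides into contact with an eyelash knife. Move your ring inwards, burning spots at about 250°C close around the entire explant without scorching it. Check that the edges still touch and note which end is anterior. You can then expect a healed midline, with OTX2 ahead of KROX20.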